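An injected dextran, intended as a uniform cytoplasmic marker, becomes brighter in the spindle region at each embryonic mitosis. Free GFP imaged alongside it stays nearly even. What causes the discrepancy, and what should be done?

The likeliest cause is that the dextran itself accumulates. In C. elegans embryos it concentrates in the spindle region after envelope breakdown, so changing size is unlikely to help. The mechanism is unknown, and other species may differ. The spindle region excludes yolk and organelles, so soluble markers can look brighter there, but that should affect GFP too.

- Change the polymer. Inject a nonreactive, dye-labeled polyethylene glycol (PEG), and check it against GFP. An even signal after breakdown gives you your replacement.
- To rule out bleed-through from any other spindle label, image an uninjected embryo at identical settings. Scan sequentially if the spindle appears.
- Check that the GFP is unsaturated and well above autofluorescence, since either problem could hide real brightening.

Meanwhile, don't normalize to this dextran, because it would understate spindle enrichment. If your PEG also brightens, use free GFP or mCherry as your reference.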